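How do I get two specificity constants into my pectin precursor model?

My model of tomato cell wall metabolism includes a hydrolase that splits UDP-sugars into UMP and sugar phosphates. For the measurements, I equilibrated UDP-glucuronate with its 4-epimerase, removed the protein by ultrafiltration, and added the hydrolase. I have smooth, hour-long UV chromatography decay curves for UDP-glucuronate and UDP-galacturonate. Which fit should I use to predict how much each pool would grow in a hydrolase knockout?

The standard approach is to plot the logarithm of one substrate's remaining fraction against that of the other and take the slope as the ratio of their kcat/Km values, but this fails if the substrates interconvert. Ultrafiltration can leave active epimerase behind. With rapid exchange, both pools fall together and the slope approaches one even if the hydrolase ignores one isomer. Your model would then contain a reaction that does not exist.

Do these things before fitting anything.

1. Find out whether the filtrate still epimerises. Push it away from equilibrium with fresh UDP-glucuronate, omit the hydrolase, and look for additional UDP-galacturonate over an hour. A flat trace from undisturbed filtrate is no reassurance, as equilibrium would give that anyway. Everything else depends on this result.

2. If it does, switch cleanup methods, verify that the UDP-sugars remain intact, and repeat the spike. As a further diagnostic, supplement a hydrolase reaction with epimerase. Faster loss of one peak suggests that it leaves by way of the other.

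3. Measure the distinguishing products from the earliest time points. Both substrates give UMP, so your UV product peak cannot tell them apart. You need a separation and detector that distinguish glucuronate 1-phosphate from galacturonate 1-phosphate. Finding only one while both nucleotides vanish suggests indirect depletion.

4. Assay each nucleotide separately, using UDP-glucuronate that was never treated with epimerase and purified UDP-galacturonate. Look for the other epimer appearing, which would expose exchange in the buffer or hydrolase stock.

5. Check that the losses equal the products formed, after correcting for degradation without hydrolase.

I cannot tell you how likely carryover is, because it has only been inferred from one enzyme system. If exchange is excluded and the products balance, go ahead with the competition fit. If it is not, these curves show only that at least one nucleotide is hydrolysed. Take the constants for your knockout prediction from clean single-substrate kinetics instead.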